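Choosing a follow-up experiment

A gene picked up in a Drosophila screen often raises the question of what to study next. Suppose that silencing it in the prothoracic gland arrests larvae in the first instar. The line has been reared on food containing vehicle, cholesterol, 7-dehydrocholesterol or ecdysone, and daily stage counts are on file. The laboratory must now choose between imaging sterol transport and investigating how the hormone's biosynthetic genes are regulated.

Base the choice on the furthest stage reached. Either sterol can carry most larvae with a generally weak pathway through one molt, so second instars alone cannot justify a transport project. Using day 5 third-instar fractions at 25°C, calculate (sterol − vehicle)/(ecdysone − vehicle), provided ecdysone works well. Values near one mean full rescue. Pursue transport if cholesterol restores essentially normal development. An abrupt improvement between successive compounds favors studying the intervening conversion, while a steady climb favors shared regulation. If only ecdysone rescues fully, test later intermediates before choosing between those two.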